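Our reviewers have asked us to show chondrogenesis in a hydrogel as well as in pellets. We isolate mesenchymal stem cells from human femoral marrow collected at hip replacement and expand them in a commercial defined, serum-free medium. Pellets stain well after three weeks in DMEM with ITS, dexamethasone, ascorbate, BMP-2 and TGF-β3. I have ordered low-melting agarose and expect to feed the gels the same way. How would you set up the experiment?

Mix about 5% of your defined expansion medium into the chondrogenic medium at every feed. Without it, marrow stem cells raised serum-free may be dying in agarose by the tenth day, however good their pellets look. A chondrocyte control would miss this, because chondrocytes tolerate those conditions.

Support for this fix is narrow and specific to SPE-IV. If yours is another product, titrate it, for example at 0, 2.5, 5 and 10%. Do not assume that albumin will do the same job, as the active ingredient remains unidentified.

For each dose, make 100 µL gels of 2% agarose holding 900,000 first-passage cells apiece. Feed on each of the first three days, then every two to four days. Assess live/dead staining in undigested gels around day 10. At day 21, digest the remaining gels with agarase and count procollagen IIB-positive live cells by flow cytometry. Choose a dose that supports both survival and conversion.

Show the reviewers those counts, because type II collagen may not yet have appeared outside the cells.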